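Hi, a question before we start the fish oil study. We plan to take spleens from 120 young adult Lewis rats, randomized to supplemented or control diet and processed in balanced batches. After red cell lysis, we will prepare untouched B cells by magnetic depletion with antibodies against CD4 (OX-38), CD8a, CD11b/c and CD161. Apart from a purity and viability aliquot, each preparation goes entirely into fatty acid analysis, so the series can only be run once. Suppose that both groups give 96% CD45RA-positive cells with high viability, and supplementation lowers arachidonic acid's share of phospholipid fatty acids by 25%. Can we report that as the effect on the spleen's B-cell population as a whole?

Let's follow the cells through the preparation. Red cell lysis and time on the bench can disturb lipids, but with balanced batches and high viability we have little reason to expect them to create a diet difference. The 4% of other cells could contribute more than their share of phospholipid if they are large, but they would need an enormous shift to produce a 25% fall overall. So we can reasonably assign the effect to the B cells we recover.

Are those the B cells we started with? The cocktail removes anything that binds enough antibody, whatever its lineage. CD11b and CD11c occur on some B cells, including innate-like and activated subsets, although I am extrapolating from mice and humans and don't know the fraction in Lewis rats. Nor should we assume that rat CD4 is confined to T cells, since it is also on macrophages, and I can't vouch for OX-38 sparing every B subset. If the beads use anti-mouse immunoglobulin, cross-reaction with rat surface immunoglobulin is another route to loss. We could see 96% CD45RA-positive cells in every case, because purity says nothing about what stayed on the magnet.

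Size matters here. If we lost 5% of B-cell phospholipid in a subset with similar starting composition and no response, the true fall would be about 24%, which changes nothing. If we lost a third, it would be about 17%. Rats have a large marginal zone compartment, so selective loss there could be substantial, and randomization would not restore it. Once the preparations are extracted, we cannot go back and look.

As planned, we risk reporting a subset's response as that of the whole population. Before starting, we should run the separation on a few spare rats from each diet, counting marginal zone and follicular B cells in the input, retained and untouched fractions. If recovery is high and even, we can make the broader claim. If it is selective, we should replace the responsible reagent before committing the 120 spleens.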